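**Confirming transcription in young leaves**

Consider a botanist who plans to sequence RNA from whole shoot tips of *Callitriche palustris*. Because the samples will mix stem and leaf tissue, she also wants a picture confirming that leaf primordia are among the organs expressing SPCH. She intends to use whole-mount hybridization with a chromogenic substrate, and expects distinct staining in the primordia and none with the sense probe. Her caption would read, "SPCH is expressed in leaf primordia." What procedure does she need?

The ordinary colour procedure is sufficient. The choice follows from the claim that the picture must support.

Extra work is called for when a conclusion rests on where expression ends. In the related *C. japonica*, colour staining shows SPCH only at the very base of leaf primordia, whereas tyramide fluorescence with clearing and confocal imaging also shows it in apical cells, overlapping MUTE. Someone measuring a boundary should therefore first compare usual development, longer development and fluorescence within one size-matched batch.

The botanist's caption, however, claims only that primordia express the gene. Finding further positive cells by another technique would leave that statement intact, whether the difference arose from sensitivity, stage or some other feature of the protocol. Colour and fluorescence also agree on the broad position of SPCH in *C. palustris*. She can proceed as follows.

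1. Fix shoot tips bearing young primordia, and permeabilize them by the laboratory's standard whole-mount protocol.
2. Hybridize some with DIG-labelled antisense SPCH probe, and comparable tips with the same concentration of sense probe.
3. Wash away unbound probe, block the tissue, and incubate it with anti-DIG antibody coupled to alkaline phosphatase.
4. Wash again, add the colour substrate, and develop both sets for the usual time. Stop the reactions together so that the control gives a fair picture of background.
5. Mount the samples and photograph them under identical illumination.
6. Confirm that the stain lies within cells of the primordia and that the corresponding sense tissue is blank.

A clear stain under these conditions is positive evidence of expression in the stained organ. Her argument makes no use of the unstained areas, so extended development and confocal work would add nothing that it requires. If the samples look as expected, she should present the antisense and sense photographs together and keep the caption as written.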